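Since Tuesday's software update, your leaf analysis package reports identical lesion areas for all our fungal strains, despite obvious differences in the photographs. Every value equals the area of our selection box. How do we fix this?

Most likely the update has left the software measuring the whole selection instead of the lesion inside it. I can't see your installation or its release notes, so setting names may differ. Copy your images and settings, then display the lesion mask for one photograph and check these in order:

1. If the mask outlines the lesion correctly, the measurement is ignoring it. Turn on the equivalent of "limit to threshold" or measure detected objects, and check that the export column is lesion area rather than selection area.
2. If the mask fills the box, the threshold is accepting every pixel. Restore your previous limits and colour channel, and check whether the scale changed, for example from 0–255 to 0–1.
3. If there is no mask, segmentation is being skipped. Reselect your saved method or model, and look in the log for a failed plugin.

If none of these works, reinstall the previous version and send the developer one image, your settings and both version numbers. Fiji will do meanwhile: set the scale, isolate lesions with Color Threshold and run Analyze Particles.

Test the fix on a few images measured before Tuesday and on a healthy leaf, which should read near zero. Then reanalyse everything processed since the update. Your photographs still hold the data, so no infections need repeating.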